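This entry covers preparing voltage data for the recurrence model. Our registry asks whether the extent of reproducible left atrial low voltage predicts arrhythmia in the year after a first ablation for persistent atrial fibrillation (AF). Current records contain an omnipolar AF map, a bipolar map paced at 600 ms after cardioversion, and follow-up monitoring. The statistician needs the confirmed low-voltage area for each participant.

1. Add a 250 ms map before ablation in new participants, with identical setup and 1:1 capture. Most AF zones absent at 600 ms return at this rate, so slow pacing alone understates reproducible area.
2. Using 0.5 mV, classify zones as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (low at neither).
3. Submit fixed and functional areas separately, because their prognostic value may differ.
4. Enter functional area as missing in older records, because zero would imply that it had been tested.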